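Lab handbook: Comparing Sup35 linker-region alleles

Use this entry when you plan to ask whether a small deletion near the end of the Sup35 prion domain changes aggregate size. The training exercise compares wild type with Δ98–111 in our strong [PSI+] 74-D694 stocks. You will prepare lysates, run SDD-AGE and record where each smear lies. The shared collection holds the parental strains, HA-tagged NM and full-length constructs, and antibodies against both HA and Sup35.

1. Start with the parental strains and anti-Sup35. The deletion slightly increases aggregate size, and a matching NM-HA tracer wipes out that difference even at one copy.

2. Run both strains on the same gel at matched Sup35 levels, and repeat with fresh cultures. A small shift needs to be reproducible, and this pair supports your size claim.

3. If the shift is faint, grow the pair in 3 mM guanidine hydrochloride for 12 hours, wash, and count heritable seeds during recovery. This exposes a defect in the mutant that steady-state counts overlook.

4. When an epitope is required, integrate the corresponding full-length allele with three HA epitopes between M and C. This construct preserves the Δ98–111 shift.

5. Compare the tagged pair with the parents. Is a full-length tag certain to work? No. It works for this deletion in this background and variant, but it is an additional copy of Sup35 and carries no guarantee for other alleles. Accept it if it reproduces the parental result, and otherwise stay with untagged strains.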